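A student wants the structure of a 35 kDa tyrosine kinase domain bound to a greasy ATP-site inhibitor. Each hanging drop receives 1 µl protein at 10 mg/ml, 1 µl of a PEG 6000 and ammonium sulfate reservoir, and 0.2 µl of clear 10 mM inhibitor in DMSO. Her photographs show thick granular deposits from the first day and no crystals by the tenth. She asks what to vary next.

Start from how the drop is made. Every stock component is diluted by 0.2/2.2, giving 0.9 mM inhibitor in 9% DMSO. The inhibitor concentration falls elevenfold, but its solubility can fall much further as DMSO gives way to salt solution. The excess precipitates and can stop crystals from growing.

Two remedies follow: add less inhibitor, or keep more of it dispersed. The first can sacrifice occupancy, so she should begin with a solvent that still works after dilution.

One candidate is 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0. She should dissolve dry inhibitor in it at 10 mM and again add 0.2 µl per 2 µl drop. The dose is unchanged, but 2.3% surfactant now accompanies it, probably carrying it in micelles.

Neither that mechanism nor the recipe's generality is established. She should therefore set both solvents side by side, leaving out protein to test inhibitor solubility and leaving out inhibitor to test protein tolerance. An omit map must then confirm binding.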